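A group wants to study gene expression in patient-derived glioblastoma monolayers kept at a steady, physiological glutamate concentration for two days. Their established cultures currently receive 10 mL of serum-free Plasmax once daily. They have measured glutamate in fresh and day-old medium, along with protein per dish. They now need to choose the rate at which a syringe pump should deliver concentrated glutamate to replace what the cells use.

A pump setting based on the daily difference could be eightfold too low or worse, leaving the supposedly maintained cultures short of glutamate. The reason follows from how the measurement arises.

Let C0 be the starting concentration in µM, V the volume in mL, P the protein in mg, and q the uptake in nmol per hour per mg. While glutamate is plentiful, its concentration falls at approximately s = qP/V, so C(t) = C0 − st. The supply runs out at about T = C0/s. These cultures can clear their roughly 100 µM within 3 hours, then remain near zero for 21.

Whenever T is below 24 hours, the endpoint calculation returns C0V/(24P). This expression contains no q. It describes the supply and sets only a lower bound on uptake. The pump setting must therefore come from measurements made before T.

1. Feed at the usual density and volume, then sample cultures and cell-free dishes at 0, 0.5, 1, 2, 3, 6 and 24 hours.
2. Correct for cell-free changes and fit the early straight segment to obtain s.
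3. Confirm that several fitted points sit well above the assay floor and that discarding the last hardly changes s. Failing that, sample sooner or increase the volume.
4. Calculate q = sV/P, and check that T = C0/s roughly matches the curve.
5. Set delivery equal to removal, which is qP nmol per hour. Divide by the stock concentration in mM to obtain µL per hour, and start the pump at feeding.

For illustration, a slope of 40 µM per hour in 10 mL calls for 400 nmol per hour. The exhausted endpoint would suggest only about 42.

Laboratories have had differing results on rapid clearance, so use the slope from the actual cultures, and assay the medium during pumping to verify that the concentration holds.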